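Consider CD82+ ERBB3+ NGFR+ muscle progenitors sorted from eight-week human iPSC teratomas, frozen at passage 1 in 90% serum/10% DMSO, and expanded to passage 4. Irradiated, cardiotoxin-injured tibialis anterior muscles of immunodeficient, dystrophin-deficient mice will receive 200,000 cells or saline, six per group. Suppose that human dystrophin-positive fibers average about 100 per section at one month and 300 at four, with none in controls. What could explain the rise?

I first want to know whether these fibers really reflect donor cells. Dystrophin-deficient mice can develop revertant fibers, but those make mouse dystrophin. Human-specific staining and negative saline controls make that explanation very unlikely.

Could freezing have damaged the progenitors or selected a less myogenic subset? Some loss at thawing is likely, but serum with 10% DMSO is standard for myogenic cells, and expansion to passage 4 allows recovery. Any lasting impairment would affect the grafts at both time points. It might lower overall engraftment, but it would not create a threefold rise, and 100 fibers at one month already shows that competent cells survived.

I also wonder whether more positive fibers must mean more donor cells. Dystrophin accumulates as fibers mature and extends along them, so fibers that were faint, tiny or positive only outside the section at one month could be counted later. That could contribute substantially, and counts alone cannot separate it from new fusion.

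My likeliest reading is that the graft keeps building and maturing muscle. Surviving progenitors, probably including some that become satellite cells, continue to divide and form fibers or fuse with host ones. Irradiation suppresses competing host satellite cells, ongoing dystrophic damage sustains demand for repair, and dystrophin-positive fibers survive better. To establish that self-renewal contributes, I would look for human PAX7-positive cells beneath the basal lamina and a donor response to reinjury, while embryonic versus adult myosin staining would show maturation.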